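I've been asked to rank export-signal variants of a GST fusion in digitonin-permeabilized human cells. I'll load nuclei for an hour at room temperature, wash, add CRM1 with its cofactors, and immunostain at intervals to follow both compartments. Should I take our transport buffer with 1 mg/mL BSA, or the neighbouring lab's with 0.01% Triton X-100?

I'm treating a large surface as a bystander, yet enough weak sites can rival specific recognition. Beads bearing lead-catching DNA, for instance, hold several metals regardless of sequence in dilute buffer. My surface is the leftover cytoplasm. Cargo caught there during loading will resemble exported cargo, so an inactive variant could look functional.

I'll take the Triton buffer for both loading and export. At 0.01%, nuclei still load and exclude antibodies, and sticking falls slightly more than with 10 mg/mL BSA, ten times our amount. The evidence is narrow, so I'll verify that PARP antibody stays out when staining omits permeabilization, with 0.25% Triton as the positive control. Loaded nuclei should also keep their cargo without export factors.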